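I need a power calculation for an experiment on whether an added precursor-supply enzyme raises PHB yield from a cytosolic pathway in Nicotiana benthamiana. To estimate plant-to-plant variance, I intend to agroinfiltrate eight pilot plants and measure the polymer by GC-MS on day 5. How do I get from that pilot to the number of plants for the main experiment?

Re-infiltrate the pilot leaves with the same mixture on day 5 and harvest on day 13, treating pathway-free controls alike. That gives quantifiable PHB, whereas day 5 can give blanks from a working pathway, leaving no meaningful variance. Evidence for those blanks is limited, so check a few leaves early. Keep both the repeat and the delay, because either may be what matters. Unless the early leaves are already quantifiable, calculate your sample size from the day-13 standard deviation and the smallest increase you care about, and run the main experiment on that schedule.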